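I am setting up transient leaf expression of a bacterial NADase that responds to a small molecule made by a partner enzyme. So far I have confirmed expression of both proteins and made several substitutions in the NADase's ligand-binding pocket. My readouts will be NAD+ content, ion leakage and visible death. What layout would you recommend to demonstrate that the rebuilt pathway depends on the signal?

Most people would pair a pocket mutant with the producer and expect a healthy leaf. But a sensor may also keep its enzyme switched off, and damaging it can turn the intended negative control lethal. Picking another pocket residue is no guarantee. This warning rests on one overexpressed ThsA in one plant species, so test your own system.

The decisive comparison is each mutant alone against wild type alone. Run it in eds1 leaves with a catalytic knockout, empty vector and a constitutive NADase. Then repeat with active and inactive producer, diluted enough to have no effect alone. Begin with Agrobacterium at OD600 0.4 per construct, balanced to 0.8 overall. Read NAD+ around 40 hours, leakage from day three and death at days five to six.

With protein levels comparable, a mutant that outdoes unstimulated wild type is autoactive. A merely signal-blind mutant has no raised baseline and ignores the producer. If NAD+ approaches the assay floor, lower expression before judging responsiveness. Base your signal-dependence claim on wild type with active versus inactive producer.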